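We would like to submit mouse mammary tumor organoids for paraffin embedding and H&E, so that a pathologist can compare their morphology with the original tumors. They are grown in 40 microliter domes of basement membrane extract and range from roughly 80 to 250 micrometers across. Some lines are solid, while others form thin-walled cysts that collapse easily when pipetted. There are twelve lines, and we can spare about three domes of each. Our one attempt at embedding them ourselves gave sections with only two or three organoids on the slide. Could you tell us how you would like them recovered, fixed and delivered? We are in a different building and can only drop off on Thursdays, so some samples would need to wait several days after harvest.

Please fix them on the day of harvest and bring them in 70% ethanol, as one small agarose plug per line. Your sparse sections probably came from organoids being spread through too much block, so pool all three domes.

Lift the domes into cold cell recovery solution and leave on ice for 30 to 60 minutes, inverting occasionally. Use wide-bore tips, and precoat tips and tubes with 1% BSA to prevent sticking. Let the organoids settle, or spin at 100 g for three minutes, then fix in 10% neutral buffered formalin for one hour at room temperature. For cystic lines, skip recovery, fix the domes in the well and collect by settling, keeping the fixative too because the gel may dissolve.

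Wash in PBS, remove nearly all the liquid and add 30 to 50 microliters of 2% low-melting agarose at about 40°C, or melted HistoGel. Let the organoids sink before chilling. A little eosin makes the pellet visible during trimming.

Place each plug in biopsy paper in a pencil-labeled cassette. They will keep in ethanol at 4°C for a week or more. Bring a sample list with the matching tumor block numbers, and request three levels about 50 micrometers apart. Ideally, send one solid and one cystic line the first Thursday to check the yield.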